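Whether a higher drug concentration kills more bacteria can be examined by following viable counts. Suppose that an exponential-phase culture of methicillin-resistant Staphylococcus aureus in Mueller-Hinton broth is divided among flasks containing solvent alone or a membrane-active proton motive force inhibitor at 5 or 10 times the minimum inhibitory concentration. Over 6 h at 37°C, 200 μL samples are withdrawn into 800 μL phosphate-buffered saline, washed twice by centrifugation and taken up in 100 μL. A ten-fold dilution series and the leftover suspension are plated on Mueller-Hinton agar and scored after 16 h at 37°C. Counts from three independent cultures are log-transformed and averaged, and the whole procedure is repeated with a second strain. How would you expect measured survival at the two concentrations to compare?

The first thing I'd consider is whether the drug's effect has already saturated. The proton motive force may be largely collapsed at 5 times the MIC, leaving little for a doubled dose to add. However, depolarisation alone often just arrests S. aureus. Killing by membrane-active compounds generally also involves bilayer damage, which can keep increasing as more drug enters the membrane. A plateau is possible, but nothing here gives a particular reason to expect one.

Drug carried onto the plates could exaggerate killing at the higher dose, especially in the undiluted leftover. Your first dilution takes 10 times the MIC down to twice the MIC, and if each spin leaves roughly 5% of the liquid, washing brings free drug to around a hundredth of the MIC before the agar dilutes it further. Cell-bound drug washes out less readily, but it too can diffuse into a large volume of agar, so continued inhibition is unlikely.

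Injured survivors might also be too slow to appear by 16 h. A visible colony needs roughly 20 to 23 doublings, or 10 to 12 h at about 30 minutes each, which leaves some 4 to 6 h for recovery. To create a false one-log difference, nine in ten survivors would have to miss that window at the higher dose alone. Some stragglers are plausible, but a loss that large is unlikely for washed cells on rich agar. Many pinpoint colonies would be a reason to reread the plates the next day.

I would expect lower measured survival at 10 times the MIC than at 5 times, seen as an earlier or steeper decline, while the solvent control grows. The difference should reflect real killing. Since you plate nearly all of a 200 μL sample, your detection limit is roughly 5 to 10 CFU/mL. If both treatments reach that floor by 6 h, compare them at the earlier time points.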